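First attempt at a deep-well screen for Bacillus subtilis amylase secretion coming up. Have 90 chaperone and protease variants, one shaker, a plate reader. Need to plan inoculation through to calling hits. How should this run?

Run all 90 variants on one plate with four scattered parent wells, an amylase-negative strain and a medium blank, and repeat on three days with shuffled positions. First do a parent-only plate, sampling at 24, 48 and 72 hours, to choose the harvest time and dilution and reveal edge effects. Aim for a CV below 15%.

- Inoculate fresh colonies into 500 µL LB with selection and grow overnight at 37°C.
- Dilute 1:50 into 500 µL of 2xYT or your production medium in 2 mL square wells, adding inducer if needed. Use a breathable seal and humidify, shaking at about 300 rpm on a 50 mm orbit or 900 rpm on 3 mm.
- At harvest, read diluted OD600, spin at 3,000 g for 15 minutes and collect the supernatant.
- Assay two dilutions kinetically at 405 nm with a blocked pNP-maltoheptaoside amylase reagent. Starch-iodine is cheaper, but has a narrower range.
- Normalize to each plate's parent median. Call hits that exceed it by 20% or two parent standard deviations, whichever is larger, in at least two runs.

Rank on activity per mL and check activity per OD too, since protease mutants often lyse and inflate that ratio. Confirm the best five to ten in triplicate baffled flasks, and make a glycerol master plate from your first overnight so every repeat starts alike.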